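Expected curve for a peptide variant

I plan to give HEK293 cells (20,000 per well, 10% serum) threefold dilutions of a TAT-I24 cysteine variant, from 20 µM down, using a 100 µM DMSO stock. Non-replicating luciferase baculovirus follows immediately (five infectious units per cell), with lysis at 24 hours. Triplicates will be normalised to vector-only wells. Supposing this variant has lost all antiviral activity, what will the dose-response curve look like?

An inactive peptide should give a flat line at 100% only if the treated and vector-only wells are otherwise alike. Here they also differ in solvent. Reaching 20 µM from a 100 µM stock is a fivefold dilution, so the top well contains 20% DMSO. Unless solvent is equalised, the following wells contain about 6.7%, 2.2%, 0.74% and 0.25%, while the reference contains none. Normalisation cannot cancel this.

HEK293 cells generally tolerate about 0.5% DMSO for a day, but a few percent impairs growth and expression, and 20% is lethal. Since luciferase production requires healthy cells, the solvent will imitate antiviral activity. The peptide could also damage membranes through its cationic TAT segment, but any such effect in 10% serum is likely to be minor beside this much DMSO.

The curve will therefore probably look like convincing inhibition. As rough estimates, the signal will be near zero at 20 µM, strongly reduced at 6.7 µM, variably affected at 2.2 µM, and near control at 0.74 µM and below. A modest rise above 100% is possible where low DMSO concentrations enhance expression. The apparent IC50 would be a few micromolar despite no antiviral activity. The remedy is a stock of about 10 mM, giving 0.2% DMSO at the top dose, or an aqueous stock if solubility permits. With solvent matched in every well, including the reference, and viability checked in parallel, an inactive, non-toxic variant should give a flat line.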